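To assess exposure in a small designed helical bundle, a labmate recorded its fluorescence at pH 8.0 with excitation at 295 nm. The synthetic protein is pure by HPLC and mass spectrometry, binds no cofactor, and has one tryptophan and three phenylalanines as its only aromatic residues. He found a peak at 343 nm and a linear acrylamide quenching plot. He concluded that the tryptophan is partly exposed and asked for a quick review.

A peak in this region can mislead when a protein contains a tyrosine that ionizes near the working pH. Tyrosinate absorbs at 295 nm and emits at 340-345 nm, so such proteins need a tryptophan-free control. This bundle contains no tyrosine, and phenylalanine is not appreciably excited at 295 nm. With pure material and no cofactor, he can assign the band to tryptophan and finish the ordinary analysis.

1. Subtract the buffer spectrum to remove the water Raman band, and apply the instrument's wavelength correction. Keep the absorbance at 295 nm below about 0.1.
2. Compare the peak with that of N-acetyltryptophanamide in the same buffer. Fully exposed tryptophan emits near 350-355 nm, whereas buried residues commonly emit near 330 nm or below. His value lies between them.
3. Correct each quenching point for dilution and for acrylamide's absorption of the exciting light. In a standard 1 cm cell, multiply the intensity by 10^((Aex + Aem)/2), using the absorbances at the excitation and emission wavelengths.
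4. Fit F₀/F = 1 + Ksv[Q], where F₀ and F are the intensities without and with acrylamide, [Q] is its concentration, and Ksv is the quenching constant.
5. Measure the unquenched lifetime τ₀ if possible, and calculate kq = Ksv/τ₀. Compare this rate constant with the reference compound's value, since a long lifetime can produce a steep plot even when access is modest.
6. Report the peak and quenching constants together with the pH and temperature.

His reading of the peak as partial exposure is reasonable, and a substantial quenching rate below that of the reference would reinforce it. Peak position reflects local polarity, while quenching reflects access, including brief openings of the structure, so he should keep the description qualitative. He can write it up without making any additional protein.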